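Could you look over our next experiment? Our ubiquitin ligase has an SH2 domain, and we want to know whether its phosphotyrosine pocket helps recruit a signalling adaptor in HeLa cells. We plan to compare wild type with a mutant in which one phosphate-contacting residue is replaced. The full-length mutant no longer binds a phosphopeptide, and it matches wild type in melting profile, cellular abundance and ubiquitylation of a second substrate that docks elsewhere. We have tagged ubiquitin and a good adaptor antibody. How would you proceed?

Go ahead with the mutant you have. Substitutions become misleading when a damaged domain misfolds or obstructs the remaining enzyme, so that a dispensable domain looks essential. That is why I would start with a linker-preserving deletion if you were testing a whole domain with no validated constructs. Your full-length mutant, however, is folded and handles another substrate normally, and it has lost exactly the interaction you are asking about. Removing the domain would discard its other surfaces too.

Transfect wild type, the pocket mutant, a catalytically dead ligase and empty vector in parallel. Confirm on the inputs that the ligase variants are expressed evenly. Immunoprecipitate the ligase with phosphatase inhibitors present and probe for the adaptor. From separate dishes, recover tagged ubiquitin under denaturing conditions and probe for the adaptor again. Repeat with independent transfections.

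If binding falls and ubiquitylation approaches the negative controls, conclude that the pocket helps recruit the adaptor in this system. If both persist, the pocket is unnecessary at these expression levels.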